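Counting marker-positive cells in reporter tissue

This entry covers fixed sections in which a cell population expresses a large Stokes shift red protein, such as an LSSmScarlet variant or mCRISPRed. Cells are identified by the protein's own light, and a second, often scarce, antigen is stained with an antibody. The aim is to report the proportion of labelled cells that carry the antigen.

Most people would reach for tyramide and soften the peroxidase block to 0.3% H₂O₂. Yet 15 minutes of that at room temperature can erase LSSmScarlet fluorescence, and mCRISPRed may lose about half.

1. Leave out the peroxide block, because even partial quenching skews counts towards bright cells.
2. Default to a far-red secondary, which requires no peroxide. Before the primary, wash in PBS (3 × 5 minutes) and block for one hour in 5% normal serum with 0.3% Triton X-100.
3. If tyramide is essential, include a control without HRP conjugate to learn whether endogenous activity matters. Develop briefly, since tolerance of the buffer's 0.0015–0.003% peroxide is unknown.
4. If you must block, image the reporter beforehand and register the images, or use a validated anti-reporter antibody from a different species than your other primary. Neither depends on surviving fluorescence.
5. Pilot everything, because fixed-tissue evidence is sparse. At fixed settings, divide each cell's background-subtracted final intensity by its initial value, compare with a buffer-only section, and confirm that dim cells remain.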